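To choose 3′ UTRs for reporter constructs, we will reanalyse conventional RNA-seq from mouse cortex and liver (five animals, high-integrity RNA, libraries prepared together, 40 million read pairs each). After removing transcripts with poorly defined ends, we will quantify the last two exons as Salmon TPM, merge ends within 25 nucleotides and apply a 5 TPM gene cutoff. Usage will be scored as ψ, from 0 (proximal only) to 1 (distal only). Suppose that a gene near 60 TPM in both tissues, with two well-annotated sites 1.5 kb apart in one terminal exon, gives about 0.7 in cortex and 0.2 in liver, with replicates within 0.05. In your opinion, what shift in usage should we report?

The first thing I would weigh is that conventional RNA-seq samples transcript bodies, so your site usage is inferred from coverage. Salmon was built for this kind of fragmented library, and it relies on correct transcript models, fragment counts that scale with length, and enough distinguishing sequence. Your proximal isoform has no unique sequence, so its abundance comes from how far coverage of the shared region exceeds that of the extension. This works poorly for close sites or sparse reads, but you have two well-annotated ends 1.5 kb apart, far longer than a library fragment. At 60 TPM and 40 million pairs, I would roughly expect a thousand fragments per kilobase of shared sequence, and hundreds in the extension even in liver. Length-normalised TPM is also the right measure for these libraries.

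The other assumption is reasonably even coverage. Degraded RNA combined with poly(A) selection favours 3′ ends, and tight replicates would not expose a bias that affected one whole tissue. To create your result, though, it would have to change extension coverage relative to shared coverage about 3.5-fold between tissues. That is implausible with high-integrity RNA, libraries prepared together and quantification confined to the last two exons. Sequence-specific bias could move the absolute values somewhat, but it acts on the same sequence in both tissues and would not produce a gap this large.

I would report a shift of about 0.5 in ψ, or 50 percentage points, towards the distal site in cortex, with the long isoform making up roughly 70% of transcripts in cortex and 20% in liver. Describe this as steady-state usage estimated from RNA-seq, since it reflects both cleavage choice and isoform stability. The direction fits the known tendency of brain to express longer 3′ UTRs, and this long and short pair is a good choice for your reporters.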